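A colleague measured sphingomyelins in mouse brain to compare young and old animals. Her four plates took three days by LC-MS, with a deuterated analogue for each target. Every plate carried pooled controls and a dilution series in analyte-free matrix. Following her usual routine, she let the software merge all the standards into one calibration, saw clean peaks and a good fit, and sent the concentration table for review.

Refit the four series individually and quantify every injection from the acceptable one nearest in time. Use 1/concentration weighting, subtract that curve's intercept from the area ratio, and divide by its slope.

Sphingomyelin response can shift over three days even relative to its own labelled analogue. A merged fit leaves any such shift in the results, where it can blur or mimic an age effect. Clean peaks do not exclude this. Plot the pooled controls chronologically under both calculations to see whether it happened here, and confirm that the revised values show no trend or steps.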